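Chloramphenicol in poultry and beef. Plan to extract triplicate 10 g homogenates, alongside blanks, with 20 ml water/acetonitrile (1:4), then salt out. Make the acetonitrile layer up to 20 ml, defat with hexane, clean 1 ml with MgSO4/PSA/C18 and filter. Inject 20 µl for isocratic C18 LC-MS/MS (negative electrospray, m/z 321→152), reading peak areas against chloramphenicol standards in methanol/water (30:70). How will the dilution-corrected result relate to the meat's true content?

On the obvious reading, 10 g of meat ends up in 20 ml, so the extract concentration in ng/ml, multiplied by two, gives the content in µg/kg. Chloramphenicol partitions well into acetonitrile, little is lost to hexane, and the 321→152 transition is selective.

That calculation assumes, however, that chloramphenicol gives the same signal in meat extract as in clean solvent. Each injection carries the extractives of about 10 mg of meat. Hexane and PSA/C18 remove much of the fat and fatty acids, but some phospholipids and polar compounds remain, and an isocratic run has no strong wash to stop them drifting into later injections. Anything eluting with chloramphenicol can change its ionisation without appearing in the monitored transition. Errors of very roughly tens of percent are plausible, usually through suppression, and they may differ between poultry and beef. Nothing here cancels them: the standards contain no matrix, blanks only reveal contamination or interfering peaks, and triplicates share the same bias.

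The dilution-corrected figure therefore cannot be taken as the true content. It will probably be low, with extraction losses adding to the shortfall, although enhancement is possible. Comparing blank extract spiked after clean-up with a solvent standard will give the size and direction for each meat. For quantification, add chloramphenicol-d5 to the homogenates and standards and use peak area ratios, or calibrate with spiked blank meat carried through the whole procedure.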